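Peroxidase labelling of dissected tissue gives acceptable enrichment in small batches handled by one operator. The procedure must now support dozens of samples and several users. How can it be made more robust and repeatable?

Standardise the peroxide pulse and quench first, since they are the likeliest sources of operator variation. Move similarly sized tissue pieces between prefilled wells in mesh baskets, with fixed volumes, temperature and time from dissection. Use single-use probe aliquots, and prepare peroxide and quenchers fresh.

Keep labelling batches small, snap-freeze after quenching, and enrich later in plates with one bead lot and a fixed ratio of protein to beads. Spread conditions across operators and days, including a negative control in each labelling batch and a pooled labelled lysate on each plate to distinguish labelling failures from enrichment failures.

Before using valuable samples, have everyone process the same test material, and agree on pass criteria from streptavidin blots and recovery of a known target. Image biotin and bait together too, since excess radicals can label matrix micrometres away despite clean controls. If they don't coincide, reduce probe concentration or reaction time, and recheck whenever the preparation changes.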